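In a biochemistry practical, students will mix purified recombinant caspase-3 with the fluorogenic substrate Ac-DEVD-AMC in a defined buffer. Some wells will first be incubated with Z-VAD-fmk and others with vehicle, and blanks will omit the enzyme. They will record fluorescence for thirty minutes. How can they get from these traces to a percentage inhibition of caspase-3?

Each substrate molecule cleaved releases one fluorescent AMC molecule, so the early slope of a trace is proportional to the cleavage rate. In general, that slope is background plus a contribution from every protease able to cut the substrate.

Attributing a drug effect becomes uncertain when several targets are present. In cells infected with Staphylococcus aureus, for example, protection cannot simply be credited to caspases, since Z-VAD-fmk also inhibits the purified bacterial protease staphopain A. Here caspase-3 is the only protease in the well, so the sum has just one enzyme term.

Let b be the blank slope, v the vehicle slope and z the slope with inhibitor. Uninhibited caspase activity is proportional to v − b, and remaining activity to z − b. The proportionality constant cancels in their ratio, giving:

Percentage inhibition = 100 × [1 − (z − b)/(v − b)].

Use the linear part of each trace, match the solvent, and fix the preincubation time because inhibition is irreversible and accumulates. The students should report the result directly as caspase-3 inhibition.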